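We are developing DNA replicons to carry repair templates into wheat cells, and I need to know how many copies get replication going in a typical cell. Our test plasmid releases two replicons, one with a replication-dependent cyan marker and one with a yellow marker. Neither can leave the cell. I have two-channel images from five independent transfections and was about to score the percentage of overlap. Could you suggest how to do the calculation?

Score three classes in each transfection: cyan-only (C), yellow-only (Y) and both (B). Your plasmid delivers the markers equally, but one may start replication much more often. That reduces overlap, so a conversion assuming 50:50 could give half the true number.

Assuming independent Poisson founders, calculate the cyan mean as ln(1 + B/Y) and the yellow mean as ln(1 + B/C). Add them for founders per cell, and divide the cyan mean by that sum for its share. Report both for each transfection, since a share measured in another system may not hold in wheat.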